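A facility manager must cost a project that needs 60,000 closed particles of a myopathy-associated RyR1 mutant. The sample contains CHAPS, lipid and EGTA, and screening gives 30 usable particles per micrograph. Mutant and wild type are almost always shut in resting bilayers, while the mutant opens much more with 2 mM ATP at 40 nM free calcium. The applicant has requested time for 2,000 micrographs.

Question 1. What does the request assume, and is that safe?

It assumes that every particle is closed, as the resting traces suggest. However, CHAPS with lipid can promote opening, and the ATP response shows that this mutant is easily pushed. Most of its particles could be open even if wild type remains closed.

Question 2. How should the manager calculate the booking?

The manager should obtain the closed fraction f from a pilot, assigning states at the pore. The micrographs needed are N/(p × f), where N is the particle target and p is the usable yield per micrograph. If f were 0.25, that would be 60,000/(30 × 0.25), or 8,000, four times the request. A further margin is sensible because the mutant may resolve less well.

Question 3. What else belongs in the quote?

It should include an identically prepared wild-type pilot, to check that open fractions rank as the stimulated recordings do. The full booking should await both pilots, because some mutants stay closed and others may yield no usable closed class.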